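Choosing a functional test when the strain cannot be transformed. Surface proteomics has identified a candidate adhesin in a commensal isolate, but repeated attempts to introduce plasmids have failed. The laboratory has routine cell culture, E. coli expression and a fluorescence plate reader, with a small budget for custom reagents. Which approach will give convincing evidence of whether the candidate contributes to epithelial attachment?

The best option is to block the native protein on the bacteria with a specific antibody, then show that the purified protein makes beads adhere. Together these test whether the candidate contributes to attachment and whether it is sufficient.

Express it in E. coli without its signal peptide or anchor, and spend the budget on a rabbit polyclonal antiserum, including pre-immune serum. Allow two to three months, and run the beads while waiting.

- Validate the antibody first. Look for one dominant band on a blot of the isolate and for staining of intact cells.
- Purify the IgG and make Fab fragments with papain, because whole antibody can clump bacteria and obstruct neighbouring proteins.
- Preincubate bacteria with 10, 50 and 200 µg/ml Fab for 30 minutes, using pre-immune Fab as the control. Add them to monolayers at 10 to 100 per cell for an hour, wash three times, and measure fluorescence or plate counts. Run three independent experiments and check bacterial viability.
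- Deplete the Fab on immobilised antigen, which should remove the inhibition. If available, Fab against another abundant surface antigen controls for simply coating the bacterium.
- Couple the protein to 1 µm fluorescent carboxylate beads and compare their binding with beads carrying an unrelated protein with the same tag. Excess free candidate should compete.

Dose-dependent inhibition that disappears after depletion, together with specific bead binding, is convincing. Expect partial inhibition, since most commensals have several adhesins.

If the antibody is unaffordable, pair the beads with competition, pretreating monolayers with 5 to 100 µg/ml protein before adding bacteria. Check by anti-tag staining whether the protein also binds the isolate, since it could then bridge bacteria to cells and raise adhesion. If it does, compete with a fragment verified to bind only the epithelial cells, running the longer protein alongside. Competition is weaker evidence, because the protein could occupy a receptor that another adhesin uses. If the protein is insoluble or redundancy hides its effect, display it on a poorly adherent host and compare with empty vector. Lactococcus lactis suits Gram-positive candidates, while E. coli K-12 suits many Gram-negative ones.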